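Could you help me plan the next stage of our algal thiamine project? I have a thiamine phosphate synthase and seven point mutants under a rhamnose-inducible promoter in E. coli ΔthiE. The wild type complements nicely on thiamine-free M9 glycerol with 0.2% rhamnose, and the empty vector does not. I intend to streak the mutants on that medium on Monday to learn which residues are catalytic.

First find the least rhamnose that lets your wild type grow well, starting with none, and judge the mutants at that level. Thiamine is needed only in traces, so strong induction could make a severely damaged synthase look normal.

Wash the cells to limit thiamine carryover, then plate the wild type and vector at 0, 0.0002, 0.002, 0.02, and 0.2% rhamnose. This promoter is tight, so some inducer may be necessary. The vector must fail at your chosen dose.

Next, streak all constructs at that dose, at 0.2%, and on a thiamine-supplemented viability plate. A mutant rescued only by high induction is a strong catalytic candidate, and one failing on both selective plates also qualifies. One matching the wild type at minimal expression probably keeps its catalytic residues. If everything but the vector grows uninduced, try a lower-copy plasmid and recheck the wild type.

I cannot say whether your enzyme will show masking, but the paired plates will test it. Finally, purify the candidates, check their stability, and assay serial dilutions against the wild type.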